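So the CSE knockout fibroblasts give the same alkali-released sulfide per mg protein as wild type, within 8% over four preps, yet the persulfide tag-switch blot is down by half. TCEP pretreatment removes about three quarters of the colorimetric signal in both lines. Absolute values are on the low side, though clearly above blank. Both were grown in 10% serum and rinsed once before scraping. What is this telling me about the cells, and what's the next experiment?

Your colorimetric assay is probably measuring mostly disulfides, which release sulfide in alkali but largely stop after TCEP. Persulfides are a much smaller pool, so halving them could disappear within 8%. After one rinse, disulfide-rich serum albumin may also contribute substantially.

1. Compare one and four PBS washes in both lines, including cell-free dishes with medium. A falling signal implicates serum.
2. Treat fresh, rapidly desalted lysate with 1 mM DTT near pH 8, and measure released sulfide by HPLC with excess monobromobimane. Ordinary disulfides won't contribute, so the knockout should read lower. Avoid TCEP, which captures the sulfur.
3. Repeat the blot with a DTT-pretreated control and CSE re-expression. Loss with DTT and rescue by CSE would support a real persulfide decrease, even without HPLC.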